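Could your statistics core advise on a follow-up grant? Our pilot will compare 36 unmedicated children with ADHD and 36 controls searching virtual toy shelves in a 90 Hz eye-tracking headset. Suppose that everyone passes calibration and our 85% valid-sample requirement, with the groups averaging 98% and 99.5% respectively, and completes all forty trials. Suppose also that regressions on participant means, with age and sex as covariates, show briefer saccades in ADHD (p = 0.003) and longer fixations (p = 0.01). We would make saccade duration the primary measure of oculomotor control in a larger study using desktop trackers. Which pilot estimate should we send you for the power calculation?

At 90 Hz, samples arrive about 11 ms apart, so a typical saccade spans only three to five. Averaging over forty trials can overcome that coarseness if the errors are alike in both groups. I doubt I can assume that, because 98% versus 99.5% valid means four times as much missing data in ADHD. Medication, age, sex and trial completion are accounted for, but passing calibration only tells me that tracking started well.

What are the children doing to the headset afterward? Those with ADHD probably fidget and turn more, shifting it on the face, perhaps increasingly as the session wears on. Losses could then cluster around gaze shifts. Saccades occupy a small share of the recording, so an extra 1.5% lost could affect many of them. Depending on the detector, clipped saccades look briefer, long ones get discarded, and missed ones merge adjacent fixations. Both findings could therefore come from one artifact, which small p values would not exclude.

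Even with perfect tracking, a child who turns the head more or searches nearer items may make smaller eye movements, and smaller saccades are briefer. That difference could disappear at a desktop screen without implying anything about oculomotor control.

I cannot tell that the effect is false, but I see a substantial risk that it will not transfer, so I would send neither estimate as it stands. First I would impose the ADHD pattern of gaps, including their timing around gaze shifts, on the control recordings and rerun the detector to see whether that reproduces the findings. If a difference remains unexplained, I would run a small comparison on the intended desktop tracker, at a high sampling rate with the head supported. The number to send is the between-child variance in amplitude-adjusted saccade duration from that comparison, paired with the smallest difference worth detecting.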